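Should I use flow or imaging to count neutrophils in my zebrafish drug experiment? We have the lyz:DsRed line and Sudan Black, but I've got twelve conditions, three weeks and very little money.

Use imaging, with live lyz:DsRed larvae on a fluorescence stereomicroscope. It costs almost nothing, gives a count per fish and shows where the cells are. Flow needs several dissociated pools per condition, plus instrument fees.

I'd use 3 dpf larvae, about 20 per condition, repeated with three independent clutches. Screen for DsRed first, randomise into wells and keep DMSO equal throughout, ideally at 0.1%. Anaesthetise in about 160 mg/l tricaine, line them up sideways on agarose and photograph at fixed settings. Count a defined tail region, including the caudal haematopoietic tissue, using Find Maxima in Fiji on blinded files, and check a subset by eye. For recruitment, cut the tail fin and count within about 200 microns of the wound four to six hours later.

Spend the first week piloting doses, watching for oedema and poor circulation, and the second on replicates, leaving the third for analysis and repeats. If twelve conditions won't fit one session, split them with vehicle controls in each.

Sudan Black is better if microscope time or transgenic embryos are scarce, or timing is tight, because you can fix everything in 4% paraformaldehyde and score later in brightfield. It's also a cheap check that your hits haven't simply dimmed the reporter. I'd only choose flow if you need sorted cells.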